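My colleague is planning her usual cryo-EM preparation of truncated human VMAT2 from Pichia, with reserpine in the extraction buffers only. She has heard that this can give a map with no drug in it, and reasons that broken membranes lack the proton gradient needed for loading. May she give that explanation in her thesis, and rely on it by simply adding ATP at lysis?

She can offer it only as a possibility. Extraction dosing draws some VMAT2 into a heavier complex with host oxidase that ends up unoccupied, yet this purified complex accepts reserpine with no gradient at all. Poor loading, later loss and the oxidase selecting empty transporter all remain candidates, so ATP at lysis is an unproven remedy. Laboratories also disagree on the outcome, so she should quantify bound drug in her own fractions, whatever their elution position. My recommendation is the treatment that works: 100 µM reserpine after purification, for 2 hours on ice.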